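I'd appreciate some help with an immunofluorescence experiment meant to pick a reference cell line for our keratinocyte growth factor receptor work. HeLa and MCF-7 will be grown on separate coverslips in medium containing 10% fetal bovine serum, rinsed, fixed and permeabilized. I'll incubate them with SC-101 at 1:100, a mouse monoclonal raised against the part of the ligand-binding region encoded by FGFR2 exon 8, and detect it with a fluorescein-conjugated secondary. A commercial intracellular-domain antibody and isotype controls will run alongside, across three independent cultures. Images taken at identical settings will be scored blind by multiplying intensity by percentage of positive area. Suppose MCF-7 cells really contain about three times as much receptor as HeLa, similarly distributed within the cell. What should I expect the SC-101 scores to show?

Because SC-101 recognises part of the ligand-binding region, bound keratinocyte growth factor (KGF) could hide its epitope. Erasing a threefold difference would require about two-thirds of MCF-7 receptors to be masked while HeLa receptors stayed free. Half-occupancy takes roughly a few hundred picomolar KGF, or several nanograms per millilitre, whereas 10% serum probably supplies a few picomolar at most. KGF is also mainly a stromal product, so these epithelial lines should add little. Occupancy should therefore be around a percent or less, and similar in both cultures, which is far too little to matter.

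Antibody depletion could also compress the difference. However, a 1:100 dilution typically supplies roughly 10¹¹ to 10¹² molecules per coverslip, against about 10⁹ to 10¹⁰ receptors on 100,000 cells. The antibody should remain in ample excess, so binding will follow receptor abundance.

MCF-7 should score clearly higher than HeLa, with a similar staining pattern and the same ranking from the intracellular-domain antibody, although that also detects other FGFR2 isoforms. Background-subtracted intensity should differ roughly threefold. The composite score need not give exactly three, because intensity grades are coarse and brighter cells also put more area above threshold. MCF-7 would be the better positive reference.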